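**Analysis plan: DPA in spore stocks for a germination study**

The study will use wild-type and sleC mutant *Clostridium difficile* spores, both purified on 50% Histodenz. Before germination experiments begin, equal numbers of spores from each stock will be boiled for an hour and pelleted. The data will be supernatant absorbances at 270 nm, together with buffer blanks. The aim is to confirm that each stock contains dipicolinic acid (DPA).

We will use the standard reading of boiled supernatant against buffer to detect DPA in both strains.

That reading is misleading for *C. difficile* mutants such as spoVAC and dpaAB, whose spores contain almost no DPA but can give strongly absorbing supernatants even when unheated. Work on mutants that could lack DPA therefore calls for an unboiled control from every preparation and confirmation by terbium fluorescence. Our stocks, however, are wild-type and sleC spores purified on 50% Histodenz. Such spores lack the elevated background, and A270 is a reasonable way to detect their DPA. The additional measurements are not needed for this question.

For each stock, we will subtract the buffer absorbance from that of the boiled supernatant and tabulate the result with the strain, preparation date and spore count. Wild type will serve as the positive control in every run, and sleC readings will be presented alongside it. Stocks that read clearly above buffer will be recorded as containing DPA and released for the germination experiments.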